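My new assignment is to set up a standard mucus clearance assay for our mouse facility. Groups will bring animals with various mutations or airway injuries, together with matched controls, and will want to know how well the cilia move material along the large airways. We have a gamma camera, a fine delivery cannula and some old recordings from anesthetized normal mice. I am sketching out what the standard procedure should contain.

Above all, the assay must read zero when cilia do nothing. A live scan fails that requirement, since ordinary breathing can give an immotile airway some four-fifths of normal clearance. Could I use such animals as a blank? No, because airflow's share shrinks when cilia work, and I would be subtracting real ciliary transport from the controls.

My default will therefore be ketamine/xylazine euthanasia first, with tracer delivery as soon as death is confirmed. Healthy cilia should carry on at close to their usual pace. I need a level platform holding the body at 37°C, undamaged airways and identical timing between animals.

With radioactive alignment markers under the skin, I will ease about 150 nL of technetium-99m sulfur colloid (10 µCi) onto the airway near the bifurcation. A 15-minute recording, framed to miss the stomach, starts within about half a minute. Users will get their animals' initial percent cleared per minute, divided by the euthanized control value and multiplied by 100.

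Experience elsewhere is inconsistent, so before offering this I must see for myself that death spares most normal clearance and abolishes it in known immotile mice. I cannot promise proportional readings for partial defects, or anything about distal airways.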